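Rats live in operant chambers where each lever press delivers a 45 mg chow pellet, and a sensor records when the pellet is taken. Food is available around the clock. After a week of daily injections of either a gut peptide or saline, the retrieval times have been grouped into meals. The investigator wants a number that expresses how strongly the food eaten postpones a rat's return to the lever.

Each pellet joins whatever remains in the gut. Model that content, x grams, as draining at dx/dt = −k√x. Then √x falls at the constant rate k/2, so a meal of m grams, following a gap g, ends at

x_new = max(0, √x_previous − kg/2)² + m.

Iterate from zero after a long pause, with m = 0.045 × pellets. Since x₀ grams clear in T = 2√x₀/k, a known clearance time gives one k for both groups. Repeat the analysis at half and 1.5 times that value.

Now approximate the next interval as a + bx, where a is baseline waiting and b is delay per gram. With leftover food r, the customary interval-to-meal ratio becomes

(a + b(m + r))/m = b + a/m + br/m.

Both extra terms grow as meals shrink, even when b is unchanged. Therefore estimate b directly with `interval ~ fullness * group + (1 | animal)`, separately for light and dark, and compare slopes and intervals at matched fullness. Persistently slower emptying could also raise b, and only an independent emptying measurement can distinguish that explanation.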